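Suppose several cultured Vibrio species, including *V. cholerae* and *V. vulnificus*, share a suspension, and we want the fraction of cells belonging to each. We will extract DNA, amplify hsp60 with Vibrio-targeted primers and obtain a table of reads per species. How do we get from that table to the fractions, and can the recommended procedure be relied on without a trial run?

The usual approach equates read share with cell share, which requires every species to yield equal reads per cell. They do not. In cultured mixtures, *V. cholerae* and *V. vulnificus* at a tenth of the cells each take a little over twice that share of reads, although this is established for only one protocol.

Let species i have cell share cᵢ and relative yield eᵢ through extraction and PCR. Its read share is then:

rᵢ = eᵢcᵢ / Σ(eⱼcⱼ)

If relative yields stay constant, this inverts to:

cᵢ = (rᵢ/eᵢ) / Σ(rⱼ/eⱼ)

Gene copy number cannot supply e. Both species carry a second hsp60 copy, which may contribute, but the cause is unsettled and other species are distorted too. Instead, process replicated even mixtures of counted cells exactly like your samples, and take e as read share divided by cell share.

Without a trial run, you can rely on reporting read shares with those two species flagged as possible overestimates. The conversion needs testing, because constant yield is an assumption. Use it only once it recovers replicated uneven mixtures of counted cells.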